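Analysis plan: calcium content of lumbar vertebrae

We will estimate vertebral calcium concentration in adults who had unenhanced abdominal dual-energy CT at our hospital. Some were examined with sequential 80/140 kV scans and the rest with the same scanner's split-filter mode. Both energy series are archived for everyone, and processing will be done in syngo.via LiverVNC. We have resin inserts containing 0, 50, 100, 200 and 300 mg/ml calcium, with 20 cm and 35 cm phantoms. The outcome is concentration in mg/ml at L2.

Before processing patients, we will scan the inserts in both phantoms and both modes. The slope of low-energy HU against high-energy HU gives each dual-energy ratio. This establishes the size trend, which can be upward for sequential scans and downward for split-filter scans, and which determines the direction of any correction bias.

We will disable the iodine beam-hardening correction and enter the 35 cm slope for the relevant mode. Entering a calcium ratio alone is insufficient, because the correction applies iodine's larger size adjustment to it. Approximately,

calculated/true concentration = (R_true − 1)/(R_effective − 1).

In sequential abdominal scans, the inflated effective ratio would leave calcium in the virtual non-contrast (VNC) image and lower concentrations by about a fifth. In split-filter scans, the denominator could approach or cross zero, saturating the image at either extreme.

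Enhancement HU will be calibrated against concentration under the final settings. We will accept those settings if VNC values stay near the calcium-free insert's value at every concentration. This check is required because the behaviour is not established across scanners or software versions.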